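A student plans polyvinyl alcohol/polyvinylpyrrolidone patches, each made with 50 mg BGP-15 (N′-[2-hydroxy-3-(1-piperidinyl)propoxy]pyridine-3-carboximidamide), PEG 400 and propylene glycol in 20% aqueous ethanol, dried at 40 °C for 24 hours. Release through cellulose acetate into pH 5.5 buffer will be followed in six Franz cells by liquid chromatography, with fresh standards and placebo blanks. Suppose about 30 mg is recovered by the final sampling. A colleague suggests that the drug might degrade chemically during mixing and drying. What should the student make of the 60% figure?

Let's start with what the chromatograph sees, which is the BGP-15 peak from material that has crossed into the receptor. Placebos cover excipient interference, and fresh standards cover calibration. Drug still in the patch and drug destroyed would both be absent from that peak.

Could degradation explain the gap? We would need to lose 20 mg in a day at 40 °C. The O-alkyl amidoxime can hydrolyse under forcing conditions, but aqueous ethanol and these polymers are mild. Peroxides in PVP or PEG could oxidise the piperidine nitrogen, but we would need roughly 60–70 micromoles, whereas ordinary impurities would supply perhaps a few at most. Substantial degradation is unlikely.

Now suppose nothing degraded at all. We could easily still see 60%, because a swollen polymer matrix and a membrane slow diffusion and retain drug at the final sampling.

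So we should read the figure as about 60% of the nominal load released under these conditions, assuming the whole patch is exposed and withdrawn samples are counted. Most of the remainder is probably intact in the patch, which extracting the spent patch and membrane would confirm. The figure describes release, and doesn't tell us how much would cross skin.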